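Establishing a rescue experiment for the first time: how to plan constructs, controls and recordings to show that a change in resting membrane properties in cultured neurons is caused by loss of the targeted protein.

The core experiment is to knock the protein down, restore it with a version the hairpin cannot recognise, and show that resting properties return to control values in sister cultures.

1. Make the rescue cDNA resistant with five or six silent changes in the target site, or use a hairpin against the 3′ UTR and express only the coding sequence. For a knockout, wild-type cDNA will do.
2. Use a modest promoter, such as synapsin, since overexpression can shift resting properties itself. Mark the hairpin with GFP and the rescue with mCherry through an IRES, which leaves the protein untagged.
3. Check resistance in HEK cells, where the hairpin should suppress the original cDNA but spare the rescue. Then confirm loss and restoration in neurons by blot or staining.
4. Compare control hairpin plus empty vector, knockdown plus empty vector, knockdown plus rescue, and control hairpin plus rescue. The last reveals overexpression effects. An inactive mutant that still traffics normally tests whether the protein's activity is required.
5. Deliver both lentiviruses on days 2 to 4 in vitro, keeping total dose equal, and allow at least 7 to 10 days. Record once control resting properties stop changing with age, since younger cells may show little effect to rescue. That means about days 14 to 18 in vitro for mouse cerebellar granule neurons, but check in your own cultures. Pilot three rescue doses and choose the one nearest native protein levels. Cotransfection is a good alternative for large cDNAs.
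6. Record with a potassium gluconate internal and synaptic blockers at a fixed temperature. Read resting potential just after break-in, measure input resistance with steps giving 5 to 10 mV deflections, and run a voltage ramp with and without a blocker, if one exists.
7. Aim initially for 10 to 15 cells per group across at least three preps, blinded and interleaved. Compare rescue directly with knockdown, accounting for prep in the statistics. Exclude cells on seal and access quality, never on resting potential, since that is your outcome.

If rescue fails, check expression and localisation first, then the isoform. A second hairpin or CRISPR interference provides independent evidence if dosing proves difficult.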